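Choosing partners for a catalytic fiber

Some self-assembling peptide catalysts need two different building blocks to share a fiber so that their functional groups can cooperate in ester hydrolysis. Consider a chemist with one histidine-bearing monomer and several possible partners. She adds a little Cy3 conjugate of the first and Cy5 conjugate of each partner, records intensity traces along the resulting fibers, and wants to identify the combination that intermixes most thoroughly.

Prepare every combination again with the fluorophores interchanged. A conjugate is a different molecule from its parent, and even a few mole percent, attached far from the β-sheet core, can alter the observed mixing. Because the effect may vary between monomers, a uniform labeling scheme need not cancel it. Sensitivity must be checked for each new family.

Compute zero-shift normalized cross-correlation for individual fibers and draw one histogram per assignment. Imaging supports a ranking only when the order holds, the shifts are small beside the differences between combinations, and label-free evidence agrees.

Two measurements on fully assembled, unlabeled fibers supply that evidence. The first is the circular dichroism deviation Δ = θmix − [xθA + (1 − x)θB], measured at constant total concentration, where x is the fraction of A and θA and θB are the pure signals. Values exceeding replicate error suggest co-assembly. The second is hydrogen/deuterium exchange, resolved by monomer mass, in which well-mixed components converge toward similar kinetics. Rank qualitatively from their agreement, because neither yields block length.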